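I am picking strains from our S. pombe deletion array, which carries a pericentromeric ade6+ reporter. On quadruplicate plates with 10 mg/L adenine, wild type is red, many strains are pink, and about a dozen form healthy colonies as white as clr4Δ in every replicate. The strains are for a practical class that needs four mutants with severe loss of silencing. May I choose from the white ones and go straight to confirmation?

Yes, go ahead with the white ones. Colour becomes a poor guide when a shortlist has to reach into the pink colonies for partial defects. That class contains relatively few known silencing genes, and one would then take the top two of four growth classes on adenine-free medium instead. Your practical needs only a few severe mutants, and for those, colour performs about as well as growth. Another round of screening would gain you little.

Streak all of the consistently white strains to single colonies on low adenine, next to wild type and clr4Δ, and check that they stay white. Carry more than four forward, because some may fail confirmation. Verify each deletion by PCR, since library strains are not always what their labels say.

Next, measure native centromeric transcripts by RT-qPCR. Twice the wild-type level is the minimum for calling derepression, but you want large increases, so compare them with clr4Δ as well. Give the students the four healthy, verified strains with the clearest effects.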